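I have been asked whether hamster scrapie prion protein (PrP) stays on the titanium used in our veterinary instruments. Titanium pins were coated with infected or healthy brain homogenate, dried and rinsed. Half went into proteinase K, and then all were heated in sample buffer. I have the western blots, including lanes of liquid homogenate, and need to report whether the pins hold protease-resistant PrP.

Digestion happened on the metal, so I must not demand the usual 6–8 kDa drop. On steel, resistant PrP can simply fade at its original position, and rejecting such bands would miss contamination. I will call resistance if infected pins keep signal, shifted or not, while matched healthy pins lose theirs. Both need clear signal before digestion, and the liquid controls must behave normally, with healthy clearing and infected shifting. The evidence is limited to one mouse strain on steel, so these controls must establish what hamster PrP does on titanium.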